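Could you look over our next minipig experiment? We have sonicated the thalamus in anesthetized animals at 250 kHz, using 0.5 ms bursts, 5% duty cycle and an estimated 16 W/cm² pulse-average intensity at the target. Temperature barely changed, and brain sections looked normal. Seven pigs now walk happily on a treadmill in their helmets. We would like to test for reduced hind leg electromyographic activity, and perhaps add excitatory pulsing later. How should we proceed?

Set aside time to find a separate intensity for every pig. Your checks address injury, but an awake animal may be disturbed by a harmless exposure. In sheep, settings like yours commonly provoke head shaking or abrupt movement despite equipment training, which can swamp a small muscle response. Sensation in the scalp, which receives the unattenuated beam, is a possible but unproven explanation.

1. Establish your dose scale. Multiply free-water pulse-average intensity by transmission measured through minipig skull, since the sheep value of about 0.26 may not apply. Multiply again by duty cycle for the temporal average. Yours is 0.8 W/cm², which is no guarantee of comfort.

2. Sonicate each awake pig for about ten seconds while watching it. If you add excitation, test that separately with five bursts.

3. After any reaction, reduce the output and repeat until the pig ignores it. This is the essential step. Be prepared to finish near a third of your setting, around 5 W/cm², and occasionally near a tenth. Those expectations rest on sparse sheep data, so trust your own tests over them. You could also ascend from a low output, a milder approach that has not been validated.

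4. Write down each pig's final value and deliver that same intensity in its off-target control. Randomize thalamic, off-target and no-ultrasound sessions, and use video to remove stretches with unrelated movement.

5. Verify the effect at that dose. Record both hind legs at a constant belt speed before, during and after one minute of sonication. Convert rectified amplitude in each 30-second window to percentage change from baseline. Convincing suppression appears opposite the sonicated side, reverses afterward and does not occur in controls. It may be just a few percent, with stepping unchanged.

Report the individual intensities alongside the responses, because seven pigs cannot establish that different doses are equivalent.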